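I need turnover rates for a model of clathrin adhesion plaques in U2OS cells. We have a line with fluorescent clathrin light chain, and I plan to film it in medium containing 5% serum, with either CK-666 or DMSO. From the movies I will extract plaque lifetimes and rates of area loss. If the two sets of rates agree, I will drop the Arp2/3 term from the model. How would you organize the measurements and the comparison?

Dropping that term requires rates from plaques that have really lost their branched actin. Your imaging medium may not deliver them, because abundant networks can persist through CK-666 treatment in 2–10% serum. You could fit two matching rates very precisely while Arp2/3 was still working in both dishes. I would proceed as follows.

1. Plate cells for filming and for electron microscopy together, and let them attach. Both sets will receive the same treatments.

2. Change to DMEM containing 0.1% fetal bovine serum and leave them for about 18 hours.

3. Replace this with L-15 containing 0.1% serum and 200 µM CK-666 for 4 hours. In U2OS cells, inhibition is then strong but incomplete, with most lattices on the substrate side free of branched actin. Expect larger, more frequent flat lattices and few curved ones.

4. Take the DMSO dishes through identical starvation and medium changes. Low serum with vehicle enlarges flat lattices too, although much less. Rates from fed controls would therefore mix the response to serum withdrawal with the response to the drug.

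5. Film each group in its treatment medium, using the same frame interval and duration. Extract lifetimes and area loss with the same tracking settings.

6. Make platinum replicas of the parallel samples at the time filming would begin. For each group, divide the number of plaques touching branched actin by the number examined. Do not count unbranched filaments, since CK-666 spares them.

7. Compare drug and starved-control rates with those fractions beside them. If branches remain common at treated plaques, similar rates cannot justify removing the term.

Keep the Arp2/3 term if turnover clearly changes against the starved control. If turnover is unchanged and the replicas show that branches have largely disappeared, use the simpler model for these culture conditions.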